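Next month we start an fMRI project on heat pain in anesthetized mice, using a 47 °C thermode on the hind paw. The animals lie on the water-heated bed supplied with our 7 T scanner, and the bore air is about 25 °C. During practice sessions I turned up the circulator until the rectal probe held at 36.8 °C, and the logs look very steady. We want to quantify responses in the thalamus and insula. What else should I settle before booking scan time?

Adjusting the water by rectal temperature is standard, but it hides how hot the belly gets. One small contact patch must replace the body's heat deficit, so it can reach a noxious 44–47 °C while the back stays near 35 °C. That might dampen paw responses, although this effect is unproven.

Beds differ, so measure yours. With core temperature stable in the bore, read a fiber-optic probe, calibrated inside the magnet, between skin and bed directly over the pipes. Above about 39 °C, enclose the mouse in air near 36 °C, lower the water temperature and measure again.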